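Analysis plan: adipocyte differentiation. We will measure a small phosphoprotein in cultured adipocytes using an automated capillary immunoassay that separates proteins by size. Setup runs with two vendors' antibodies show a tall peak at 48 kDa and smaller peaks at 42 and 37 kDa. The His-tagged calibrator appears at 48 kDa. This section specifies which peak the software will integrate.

Antibodies with overlapping immunogens can share a dominant off-target peak, and a tag can delay a calibrator by more than its mass predicts. In a capillary, as in a gel, these effects can coincide, so all three peaks remain eligible.

The primary test will compare verified knockdown and control adipocytes at equal protein concentration. For each peak and antibody, we will divide knockdown area by control area. We will map both immunogens and include an antibody against a separate region. Samples will come from the differentiation day with the most target mRNA.

Lysates from untagged, tagged and empty-vector transfections will share one run, with the untagged product defining the expected position.

We will integrate the peak that falls with every antibody and matches that position, however small it is. Peaks whose ratios stay near one despite effective knockdown will be excluded as probably nonspecific. If none qualifies, we will report unassigned sizes. Evidence on tag shifts is limited, so we will measure ours on this instrument and borrow no correction.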